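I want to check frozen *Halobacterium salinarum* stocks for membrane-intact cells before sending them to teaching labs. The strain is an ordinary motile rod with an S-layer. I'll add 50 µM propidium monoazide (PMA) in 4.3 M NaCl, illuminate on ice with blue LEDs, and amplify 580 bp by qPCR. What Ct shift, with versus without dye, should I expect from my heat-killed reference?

People usually worry about the lamp cooking the cells, but LEDs and ice take care of that. I'd look at the route the dye must travel, which passes through a tightly packed outer layer.

Whenever a reagent has to cross such a covering, the response reflects how much gets through as well as what lies inside. Spectroscopists meet this with fungi: a signal-boosting chemical can do nothing until the material is ground in it, probably because soaking doesn't bring it close to the dense wall polymers.

Your protein S-layer apparently obstructs PMA, leaving DNA in dead cells free to amplify. Separately, high salt weakens the dye even on naked DNA. Expect only about 5 cycles, so a wholly dead stock could look 3% intact.

Plain dilution risks bursting live cells, but *Halobacterium* tolerates 2 M NaCl with 25 mM KCl and 15% sucrose. Resuspend gently in that, add 5 mM EDTA to disaggregate the S-layer, and check after 10 minutes that live rods have rounded. Then give PMA 10 minutes in darkness and about 40 under your LEDs.

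Keep your long target, since 100 bp gives only about 3 cycles, while the sucrose buffer without EDTA gives about 6. With everything in place, your killed reference should shift by more than 10 cycles and a fresh live culture by almost nothing.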